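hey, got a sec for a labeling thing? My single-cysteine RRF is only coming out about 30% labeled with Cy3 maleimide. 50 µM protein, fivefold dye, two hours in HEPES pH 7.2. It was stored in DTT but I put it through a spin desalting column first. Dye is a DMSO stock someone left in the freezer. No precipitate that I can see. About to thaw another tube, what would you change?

I'd change the dye first. DMSO picks up water and maleimides hydrolyze, so an old stock can look fine and barely react. Dissolve fresh dye at 10 mM in anhydrous DMSO. Leftover DTT is the next suspect, then oxidized cysteine, and you can cover all three in one go:

1. Reduce the new tube with 5 mM fresh DTT for 30 minutes at room temperature.
2. Desalt twice into degassed HEPES, pH 7.2, with your usual salt and 1 mM EDTA. Even 2% carryover gives 200 µM thiol against your 250 µM dye.
3. Immediately add tenfold dye, keeping DMSO around 5%, and leave it for two hours at room temperature in the dark.
4. Quench with DTT and remove the free dye.

A small side reaction with the old stock will tell you whether to bin it. When calculating labeling, subtract about 8% of the Cy3 peak absorbance from A280. RRF absorbs very weakly at 280 nm, so small errors there can make good labeling look poor. Check the concentration on a gel against unlabeled RRF, ideally for your existing batch before you thaw more.

If it's still low, the cysteine may be partly buried. Try overnight at 4°C or 1 to 2 M urea before moving the site.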